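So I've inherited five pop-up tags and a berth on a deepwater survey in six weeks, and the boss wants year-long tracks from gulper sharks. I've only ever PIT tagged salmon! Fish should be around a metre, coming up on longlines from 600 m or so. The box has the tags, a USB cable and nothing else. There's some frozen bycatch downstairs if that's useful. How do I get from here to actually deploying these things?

Tell your boss now that this is a pilot. Gulpers may die after capture and live too deep for light-based tracks, so expect depth, temperature and a pop-up position.

- This week, apply for ethics and permit approval and send the manufacturer the serial numbers. Confirm batteries, depth rating, software and active Argos IDs, then order tethers, small titanium darts, an applicator, plastic plates, silicone pads, 0.8 mm stainless wire, hollow needles and spares.
- By week three, practise on thawed sharks from downstairs, ideally with an experienced tagger. Insert darts beside the first dorsal, angled forward at 45°, then tug and dissect to check grip and clearance from the vertebrae. If they pull out or the muscle is thin, try a sleeved monofilament loop through the fin base. For year-long tags, I would instead wire two padded plates together through the back, with the front wire through the cartilage at the base of the first dorsal spine, since wires in muscle alone can migrate out over months. This spurdog mount is untested on gulpers, so locate that cartilage by dissection first.
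- By week five, test transmission outdoors and programme the tags. I would set two for three months and three for a year. Enable emergency depth release if available, and ask about constant-depth settings that tolerate a bottom-dwelling fish.
- At sea, request soaks of two to three hours and slow night hauls. Choose large, lively, mouth-hooked fish, keep them shaded in chilled seawater and mind the dorsal spines. Tag within three minutes and release immediately, preferably with a descending cage.

Confirm that each tag is armed before the line comes up, and bring tags home rather than putting them on failing fish.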